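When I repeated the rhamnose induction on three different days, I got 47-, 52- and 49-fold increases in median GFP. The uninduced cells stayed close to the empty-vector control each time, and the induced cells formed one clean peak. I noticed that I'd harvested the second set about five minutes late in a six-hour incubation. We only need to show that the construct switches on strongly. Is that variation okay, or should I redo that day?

That variation is fine, and you don't need to redo the second day. Values of 47, 52 and 49 give a mean of about 49-fold with a standard deviation of 2.5, or roughly 5%, which is very good agreement for independent days. Five minutes is only 1.4% of a six-hour incubation, so note the actual harvest time in your notebook and keep the result.

The low uninduced signal and single induced peak also show that the construct is well repressed and switches on across the population. To write it up:

1. Plot all three days as individual points with the mean.
2. Add a representative histogram overlay of empty-vector, uninduced and induced cells.
3. State the rhamnose concentration, induction time and whether you subtracted autofluorescence. With the off state so near background, subtracting it can make the ratio large and unstable, so I'd report the unsubtracted ratio and show the control.

You could simply say, "Rhamnose increased median GFP fluorescence approximately 50-fold after six hours (range 47 to 52, three independent experiments)."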